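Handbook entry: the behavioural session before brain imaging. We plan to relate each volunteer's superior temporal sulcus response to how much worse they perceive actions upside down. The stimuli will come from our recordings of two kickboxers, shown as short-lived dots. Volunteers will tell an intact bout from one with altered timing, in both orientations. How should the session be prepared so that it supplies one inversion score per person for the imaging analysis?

With these displays, the inversion cost depends on which joints share a time offset. Desynchronizing joints within limbs gives thresholds that roughly double upside down. Shifting whole limbs seems more configural, but gives about equal thresholds, so the scores would miss the cost we want to relate to brain activity.

1. Omit the head and randomly choose three limbs per fighter, with three joints each. This leaves 18 joints to sample.
2. Draw three random time offsets and assign them in random order to each limb's joints. This step matters most, because a shared offset would preserve the limb's internal motion.
3. Show intact and scrambled alternatives for 1.5 seconds, using nine dots that switch joints after 120 milliseconds. Invert both on inverted trials, so that orientation cannot reveal the answer.
4. Vary the offset spread to find each orientation's 75 percent correct threshold, so that both are measured at equal accuracy.
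5. Divide each volunteer's inverted threshold by the upright one to express the cost against their own baseline. Expect an average near two, and enter the individual ratios in the imaging analysis.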